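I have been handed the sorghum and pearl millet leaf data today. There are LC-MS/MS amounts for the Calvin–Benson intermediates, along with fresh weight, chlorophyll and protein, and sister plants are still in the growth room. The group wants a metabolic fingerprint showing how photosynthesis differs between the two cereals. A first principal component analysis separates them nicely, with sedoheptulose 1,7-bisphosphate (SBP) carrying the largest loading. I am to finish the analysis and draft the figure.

If SBP drives the separation, I need to know that it belongs to photosynthesis. In maize, a relative of both crops, most of that signal can stay unlabelled in ¹³CO₂, and cassava has a similar problem. It could be a sequestered pool or a compound that the instrument mistakes for SBP. Our standards would look perfect either way. I don't know whether these cereals behave like that, and I can't borrow a factor from maize.

The cheapest useful thing is to drop SBP and redo the ordination this afternoon. I'll confirm that harvest light was comparably limiting, then try fresh weight, chlorophyll, protein and carbon share as bases. Carbon share is amount times carbon number over the sum of those products, so SBP must leave the denominator too. If the species still separate, I have a result. If they merge, my figure rests on one unverified peak, and rescaling won't rescue it.

To say anything about SBP itself, I need the sister plants. Each genotype gets humidified ¹³CO₂ air at normal CO₂ concentration, with growth-room light and temperature. I'll take unlabelled controls, then clamp leaves from ten seconds out to sixty minutes, keeping shadows off them.

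I'll collect complete isotopologue distributions for the intermediates and remove the natural ¹³C contribution. Enrichment is then the mean number of labelled carbons divided by the carbon number. Poor labelling everywhere sends me back to the gas line and gas exchange. SBP matching the others clears its total. SBP stalling far below its product, sedoheptulose 7-phosphate (S7P), means outside signal.

In that case I'll scale each amount by 1 − m₀, with m₀ the unlabelled proportion at plateau, and check that factor against enrichment relative to well-labelled neighbours. This supposes complete turnover of the working pool and none elsewhere, so I'll show SBP:S7P both raw and scaled. The caption will make no claim about flux control.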